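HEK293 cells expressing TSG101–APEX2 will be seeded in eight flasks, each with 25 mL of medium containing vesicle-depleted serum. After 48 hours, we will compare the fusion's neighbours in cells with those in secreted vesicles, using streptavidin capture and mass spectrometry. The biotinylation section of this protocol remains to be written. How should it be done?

Contamination by bovine vesicles is the familiar objection, and the depleted serum largely meets it. More important is that you have two samples sharing a vessel, one compact and the other spread throughout the liquid. A single treatment can mark the compact sample and miss the diffuse one, probably owing to dilution, though quenching by the culture remains possible.

Treating whole flasks would give you a cellular protein list and little from the vesicles, falsely suggesting that TSG101 leaves its neighbours behind. Write two separate reactions, with the vesicles pelleted before theirs begins.

1. Remove the medium before adding any reagent, and label the cells on their own.
2. Clear the medium at 300 × g for 10 minutes and 2,000 × g for 20 minutes.
3. Concentrate about tenfold by ultrafiltration and precipitate with polymer, reserving one pellet as a no-peroxide control.
4. Give the intact pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, changing solutions gently.
5. Wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA with quenchers.
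6. Confirm a vesicle smear above the control before starting the capture.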